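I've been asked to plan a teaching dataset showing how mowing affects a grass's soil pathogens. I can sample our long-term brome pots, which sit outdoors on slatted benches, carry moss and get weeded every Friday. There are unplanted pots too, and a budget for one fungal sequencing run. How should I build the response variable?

Any ready-made score will recognise more than my target, and whatever else it recognises gets counted as target. I remember that blots for DNA:RNA hybrids read high because the antibody also binds double-stranded RNA left after cleanup.

My leftover is moss. Its parasites qualify as "plant pathogens", so I could inflate the brome's load and teach a mowing effect belonging to another plant.

One fungus, probably moss-borne, can carry most of such an effect. Friday weeding won't prevent that, and absence from unplanted pots won't identify its host. I'll record moss cover, list the taxa driving the difference and check their hosts. Then I'll run the analysis with and without the leaders, and build the final variable from plausible brome pathogens.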